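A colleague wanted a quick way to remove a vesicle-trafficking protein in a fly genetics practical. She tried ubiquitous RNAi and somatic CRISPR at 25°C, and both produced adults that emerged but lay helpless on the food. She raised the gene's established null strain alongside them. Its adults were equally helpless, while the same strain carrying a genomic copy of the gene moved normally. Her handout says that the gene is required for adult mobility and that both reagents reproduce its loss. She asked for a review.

The handout is sound. The time to doubt such a statement is when matching RNAi and somatic CRISPR results stand in for a mutant that nobody has examined. Helpless adults can result from many kinds of damage, so two reagents may agree even though the gene is dispensable.

She has the mutant, however. It shows the same defect under the same conditions, and a genomic copy corrects it. Those observations establish the requirement independently of either reagent. She does not need to generate new alleles. Nor does she need to run the knockdowns in the null background, which is useful when healthy nulls contradict sick knockdowns.

She should run the practical as planned. Students should invert the vials before eclosion, count mobile and immobile adults of each genotype, and compare the immobile fraction with that of control siblings. The null and rescued strains make good reference samples. Her wording can stay as it is, with the rescued mutant cited as the evidence that the gene is required.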